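A dark patch in a dish of cells infected with a fluorescent virus looks like a patch that escaped. Yet if the virus fuses and kills cells, it may be where infection has gone furthest, since dying cells stop glowing. You find them by their clumped nuclei.

Now take a blood analyser that recognises neutrophils by an enzyme they carry. Isolating the cells makes them release some of it, so the machine files the paler ones under another cell type. In both cases, a change in a cell's condition removes it from the count.

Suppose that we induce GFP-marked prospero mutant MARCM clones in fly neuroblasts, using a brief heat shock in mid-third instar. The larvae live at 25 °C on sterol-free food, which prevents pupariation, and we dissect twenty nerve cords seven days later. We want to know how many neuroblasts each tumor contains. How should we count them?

Notice that we are asking a signal to last through a long wait, while its cells may change. Any that stop displaying it will seem to have left. Our GFP is as vulnerable as the viral glow or the neutrophil's enzyme, because the genotype is permanent but the label needs continued expression. A green count would run low, and we might announce regression.

Unlike the infected cells, these neuroblasts need not be dying. Within about a week, late-induced prospero cells become quiescent-like, and many lose GFP, probably through reduced transcription. They do, however, keep the neuroblast protein Miranda.

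So stain for Miranda, GFP, DNA and the mitotic marker phospho-histone H3, at three days as well as seven. Induce sparsely, image whole cords, and find contiguous clusters of surplus Miranda-positive cells. Exclude the solitary normal neuroblasts, using controls matched for age and diet. Count every cluster member, and only then ask which are green.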